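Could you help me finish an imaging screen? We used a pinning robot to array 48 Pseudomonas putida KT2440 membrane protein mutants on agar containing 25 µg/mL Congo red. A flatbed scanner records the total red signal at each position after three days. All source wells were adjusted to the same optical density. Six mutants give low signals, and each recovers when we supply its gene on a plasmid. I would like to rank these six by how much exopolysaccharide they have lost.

Before ranking them, find out whether they tolerate the dye. Your concentration can inhibit envelope mutants, and the scanner records less red when fewer cells grow, even if exopolysaccharide (EPS) is normal. Matching optical densities controls only the inoculum, while the plasmid would restore dye resistance too.

1. Pin the six hits, their complemented versions, the parent and an EPS-negative control onto matched plates with and without dye. Record growth separately from redness.
2. Most importantly, spread tenfold dilutions on both media in triplicate, since crowded pin spots hide losses. Plating efficiency is CFU/mL with dye divided by CFU/mL without. The parent's efficiency divided by a mutant's gives its fold sensitivity.
3. Stain separate arrays with calcofluor white and trypan blue. Try 50 and 20 µg/mL respectively, adjusting for P. putida until growth is comparable and the negative control stains poorly.

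Keep hits that grow comparably yet stain weakly with both. Reclassify those with poor survival and normal staining as Congo red sensitive, with no detectable EPS defect. Some may have both problems. Report categories, because plate stains cannot support a fine ranking.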